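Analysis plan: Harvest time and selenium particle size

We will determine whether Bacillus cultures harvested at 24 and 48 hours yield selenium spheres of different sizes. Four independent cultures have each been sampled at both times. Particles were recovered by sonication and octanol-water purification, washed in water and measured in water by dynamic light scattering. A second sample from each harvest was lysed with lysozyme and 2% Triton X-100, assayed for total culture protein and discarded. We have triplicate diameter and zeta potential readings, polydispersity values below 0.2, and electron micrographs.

Detergent history matters when the particles being sized have themselves been exposed. In that case, 2% Triton can aggregate them more than boiling 10% SDS despite removing less of their lipid-rich cap. SDS may leave diameter unchanged or increase it with cap loss, even within a strain, for reasons that remain unknown. Results vary between laboratories, so anyone using either treatment should check composition and aggregation separately on their own material.

Here, Triton entered only the discarded protein samples. It cannot have affected the sized particles, and we will use an ordinary paired analysis.

1. We will review the instrument's quality reports and exclude readings only for documented faults, such as bubbles or dust.
2. We will average the technical readings to obtain one diameter for each culture at each time. The culture is the unit of replication.
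3. We will subtract each culture's 24-hour diameter from its 48-hour diameter and plot all four pairs.
4. We will report the mean difference with its 95% confidence interval, calculated as mean ± 3.18 × s/√4, where s is the standard deviation of the differences. A two-sided paired t test will accompany this estimate.
5. We will summarize polydispersity and zeta potential at each time as secondary outcomes.
6. We will examine several micrograph fields per sample to see whether any increase reflects larger individual spheres or clusters. Hydrodynamic diameters include the cap and associated water, so they need not match core diameters.

An interval that excludes zero will be read as evidence that particle size differs with harvest time under these conditions. Otherwise, we will report the range of differences compatible with the data. No detergent controls or cap assays are needed for this question.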